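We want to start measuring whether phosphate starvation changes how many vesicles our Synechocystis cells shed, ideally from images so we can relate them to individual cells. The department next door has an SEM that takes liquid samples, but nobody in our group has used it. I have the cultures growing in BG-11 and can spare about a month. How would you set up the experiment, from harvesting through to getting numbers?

I'd pair imaging with a bulk vesicle count, because shed vesicles drift away and those beside a cell may not be its own.

1. Spend week one piloting with the facility. Confirm that the SEM images through a thin window, and test concentrated supernatant, with and without the counterstain below, to see whether vesicles are detectable.
2. Pellet mid-log cells at 3,000 g for ten minutes, wash twice, and resuspend in BG-11 with or without phosphate, replacing the potassium with KCl. Use three independent cultures each, in acid-washed flasks.
3. Sample on days 0, 3 and 7, since stored polyphosphate delays starvation. Confirm starvation by alkaline phosphatase activity and check lysis with SYTOX Green.
4. Settle equal numbers of washed cells on polylysine-coated windows, allow two hours of shedding in the light, and fix in 1% glutaraldehyde for 15 minutes.
5. Quench with glycine, label with positively charged Nanogold, and gold-enhance for 5 to 10 minutes.
6. Counterstain the membranes, since gold alone can leave vesicles too faint to count. Ask the facility for help with modified NCMIR staining (osmium, thiocarbohydrazide, osmium again, overnight uranyl acetate, then lead citrate), which needs a fume hood. Image in 1% glucose, starting at 30 kV and 20,000×.
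7. Count blind within 1 µm of about 50 isolated cells per sample, subtracting background from identically stained medium-only windows. Treat cultures as your replicates, and keep week four for analysis.

For the bulk count, run nanoparticle tracking on 0.45 µm filtered supernatants, normalized to cell number. If the pilot fails, switch to negative-stain TEM.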